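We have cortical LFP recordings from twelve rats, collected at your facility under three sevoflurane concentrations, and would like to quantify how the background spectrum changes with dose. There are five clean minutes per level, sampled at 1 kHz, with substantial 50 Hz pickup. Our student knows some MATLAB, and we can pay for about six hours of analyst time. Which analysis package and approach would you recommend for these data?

I'd recommend specparam (formerly FOOOF), run through Brainstorm's MATLAB implementation so your student can do most of the work. It separates oscillatory peaks from the background and gives you an exponent (steepness) and offset for each rat at each concentration.

Compute Welch spectra with 4 s windows and 50% overlap, averaging over each five-minute recording. Fit 2 to 40 Hz, which avoids the mains pickup without a notch filter that would distort the spectrum. Start with the fixed aperiodic mode, peak widths of 1 to 8 Hz, at most four peaks and a minimum peak height of about 1 dB (0.1 in Python's units). Keep settings identical across doses and inspect all 36 fits, averaging parameters within each rat if there are several channels.

Check the highest concentration for burst suppression first, because even clean recordings can contain it, and averaging bursts with suppressions gives a misleading spectrum. If it is present, report the fraction of time suppressed and analyze those recordings separately.

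Test the exponent and offset with a mixed model (fitlme), using concentration as a categorical factor and a random intercept for rat, and plot each animal's three values. Offset changes whenever the spectrum tilts, so also report fitted background power at a central frequency such as 10 Hz.

If the spectra clearly bend on log-log axes, use a narrower straight range for every dose, or knee mode if the bend itself interests you. IRASA, available in FieldTrip, is a useful cross-check when peak fitting is unstable, but its resampling draws on frequencies beyond the fitted range, so watch your filter cutoffs.

I'd spend one analyst hour checking the data, two building the pipeline with your student on two rats, one reviewing the student's remaining fits, and two on statistics and methods text.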